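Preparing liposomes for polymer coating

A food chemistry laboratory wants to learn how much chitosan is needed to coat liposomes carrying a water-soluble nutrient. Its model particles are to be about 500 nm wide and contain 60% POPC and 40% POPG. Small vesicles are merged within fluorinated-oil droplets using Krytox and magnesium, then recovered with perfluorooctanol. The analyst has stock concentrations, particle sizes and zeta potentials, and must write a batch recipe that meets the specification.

A recipe specifies what enters a process, and this process does not return all lipids equally. In the related DOPC/DOPG system, DOPC is retained about a third as well as DOPG, leaving the membrane richer in anionic lipid and more negatively charged. A 60:40 input therefore cannot be assumed to meet the specification. The evidence covers little beyond that system, so POPC and POPG require their own calibration.

First, establish fusion. Suitable initial conditions are 5.4 mM lipid with 20 mM Mg²⁺, emulsified in two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Mix at about 29,000 rpm for three minutes before release.

Second, inspect the size distribution. A population under 200 nm points to unfused vesicles, which will lack a soluble fluorescent marker added just before emulsification. Insufficient Krytox and magnesium can cause this, as can excess lipid for the droplet surface. Mixing at 13,000 rpm calls for only about 3 mM lipid.

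Third, make the measurement on which the recipe depends. Analyze the feed and pilot product by LC-MS with internal standards. From the standardized signals S, calculate relative retention:

rᵢ = (Sᵢ,final/Sᵢ,initial)/(S_POPG,final/S_POPG,initial).

Fourth, obtain feed fractions from the target fractions tᵢ:

xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

If POPC retention were one third, for illustration, the feed would need 40/(40 + 180), or about 18%, POPG.

Fifth, bracket the answer, in this illustration with 14%, 18% and 23%. The correction is an extrapolation that assumes retention does not change with composition. Record particle yield, which may fall as anionic lipid is reduced.

Finally, assay the finished lipids again. Zeta potential can be compared with extruded standards in identical buffer before coating, but residual surfactant or magnesium makes it an imperfect proxy. Recalibrate whenever the lipids, surfactants or droplet size change. Where composition matters more than diameter, prepare the liposomes by extrusion.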